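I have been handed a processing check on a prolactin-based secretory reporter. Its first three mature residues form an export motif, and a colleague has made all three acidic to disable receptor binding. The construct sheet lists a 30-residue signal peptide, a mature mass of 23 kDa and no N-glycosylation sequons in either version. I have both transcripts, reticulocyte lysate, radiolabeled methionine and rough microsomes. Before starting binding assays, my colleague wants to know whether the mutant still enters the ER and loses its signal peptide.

What could move a band here? Acidic residues placed between a cleavage site and a closely following sequon can prevent glycosylation while leaving cleavage normal. Such a mutant runs 2–3 kDa below wild type, which can be glycosylated even though its export receptor binds beside the site during translation. Only some acidic mutants do this, and results are mixed between labs, so anyone with that arrangement should check it with asparagine-to-glutamine standards and Endo H.

This reporter has no sequon in either version, however. There is no N-glycan to lose and no acceptor asparagine to replace. The ordinary cleavage and protection assay will answer the question.

First, I will translate each transcript with and without microsomes. The reactions without membranes give me each construct's own precursor position.

Second, I will divide each membrane reaction into three portions. One stays untreated, one receives proteinase K on ice, and one receives proteinase K plus detergent. I will stop the protease with PMSF before adding hot sample buffer. A product inside the vesicles should survive unless detergent is present, whereas precursor stuck to the outside should be digested either way.

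Third, I will run everything side by side on a gel that resolves 20–30 kDa. At about 0.11 kDa per residue, the signal peptide contributes 30 × 0.11 = 3.3 kDa, so I expect precursor near 26 kDa and cleaved protein near 23 kDa. Added charge can alter mobility, so I will compare each product with its own precursor.

Finally, I will quantify protected, cleaved protein as a fraction of total product in the untreated portion, correcting for methionines removed with the signal peptide. If the mutant gives a protected, cleaved band in about the same proportion as wild type, I will report normal import and cleavage, and the binding assays can begin.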